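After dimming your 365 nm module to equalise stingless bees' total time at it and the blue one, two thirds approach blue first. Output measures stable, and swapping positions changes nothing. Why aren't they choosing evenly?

Most likely the dimming balanced a different behaviour from the one you are now scoring. First approach reflects which light draws a bee from the release point, while total time also depends on how long she stays and how often she returns. If UV holds bees longer, which needs checking in your species, equalising time can leave it too dim to attract half the first approaches. Stable output and the position swap make drift and side bias unlikely.

I would work through it in this order:

1. Rescore existing videos for the number and length of visits. Fewer but longer UV visits would support this explanation. Plot the fraction of bees at each light every second, looking for an early blue lead cancelled by a later UV one. Check the sample too, counting each bee once, since 20 of 30 is still compatible with chance, whereas 40 of 60 is reasonable evidence.

2. If first choice is your measure, calibrate on that. Hold blue fixed and try UV at one, two and four times its present output, dimming blue instead if you run out of range. Interleave settings with about 20 to 30 fresh bees each, fit choice against log intensity, and confirm the 50% point on a new batch. Total time will probably then favour UV.

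3. If intensity makes little difference, compare how the lights appear from the release point. A wider beam or larger lit patch could favour blue, so use identical apertures and PTFE diffusers. Many plastics absorb 365 nm and white paper fluoresces blue under it, so measure through any cover and remove anything that glows.

4. If the bias survives that, suspect a preference for blue as a colour, either innate or learned while foraging. Bees with no foraging experience would help separate the two.

For a learning experiment, you can also accept the uneven baseline, reward each colour in separate groups and measure the shift against untrained bees given the same light exposure, since exposure alone can reduce a colour's appeal. If total time is your intended measure, keep the present settings and report first approach separately, as there may be no setting that balances both. Keep the trial length you calibrated with too, because shorter trials would probably favour blue and longer ones UV.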